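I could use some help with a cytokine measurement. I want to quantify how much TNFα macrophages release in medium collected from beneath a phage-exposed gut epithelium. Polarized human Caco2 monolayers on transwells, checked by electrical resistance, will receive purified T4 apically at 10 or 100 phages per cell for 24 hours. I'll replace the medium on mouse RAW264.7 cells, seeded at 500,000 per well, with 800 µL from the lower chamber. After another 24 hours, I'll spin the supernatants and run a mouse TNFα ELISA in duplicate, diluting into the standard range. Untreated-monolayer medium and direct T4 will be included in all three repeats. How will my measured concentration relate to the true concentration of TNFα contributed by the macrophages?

Let's start with what makes colour in the plate. A sandwich ELISA needs both antibodies to bind the same molecule, and ours are selected for mouse TNFα. The only mouse cells in the system are the macrophages, and replacing their medium removes what they secreted beforehand.

We do transfer whatever the epithelium released, so could Caco2 TNFα be credited to the macrophages? That protein would be human, and mouse kits generally show negligible cross-reactivity, which we can confirm on the datasheet. Caco2 cells also make little TNFα. As a rough illustration, even 100 pg/mL with 1% cross-reactivity would add only 1 pg/mL, whereas half a million RAW264.7 cells in 800 µL commonly give tens to hundreds of pg/mL without stimulation. If the macrophages released nothing, we would expect a reading near the blank. Epithelial cytokines, phage or trace endotoxin might stimulate the macrophages, but the resulting TNFα would still be theirs. That affects our explanation of the response without making the measurement wrong.

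Could anything hide the signal? Soluble receptors or spent medium might interfere with antibody binding, but culture supernatant is a routine sample for these kits, and there is no reason to expect substantial masking here. Spinning removes cells, and dilution into the standard range reduces matrix effects and avoids saturation. Agreement between two dilutions would confirm this.

So our measured concentration, multiplied by the dilution factor, should match the macrophage-derived TNFα in the supernatant within ordinary assay error, roughly 10–20%. It represents what has accumulated at 24 hours, after any uptake or degradation, and multiplying by 0.8 mL gives the amount per well. We need no correction for epithelial TNFα, and subtracting the untreated-monolayer condition gives the increase associated with phage exposure.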